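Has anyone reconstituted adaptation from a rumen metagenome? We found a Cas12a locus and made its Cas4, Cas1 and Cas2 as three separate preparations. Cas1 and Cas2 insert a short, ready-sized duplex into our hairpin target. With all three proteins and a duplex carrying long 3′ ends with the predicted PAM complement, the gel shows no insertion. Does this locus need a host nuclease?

You cannot conclude that yet, because in type V-A reconstitutions Cas1 may inhibit the very Cas4 trimming you need. Try roughly 5 µM Cas4 by itself on the long duplex, with magnesium and DTT, for 30 minutes at 18 °C. Reduce the exposure if the DNA disappears. Only afterwards supply 1 µM Cas1, 5–10 µM Cas2 and hairpin for 30 minutes at 30 °C. Co-expressing and co-purifying the proteins is another route. This is known from Francisella, and some systems need Cas1 to activate Cas4, so test both orders with yours.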